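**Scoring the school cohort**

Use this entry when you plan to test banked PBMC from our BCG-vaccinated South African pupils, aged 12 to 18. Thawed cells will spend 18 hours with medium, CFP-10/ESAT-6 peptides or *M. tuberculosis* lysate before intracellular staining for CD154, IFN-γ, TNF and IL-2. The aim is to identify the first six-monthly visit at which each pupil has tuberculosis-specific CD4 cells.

The detail to notice is that dating a response requires a readout that starts low. Under these conditions, over half of future converters already have CD154 above background while negative by interferon-gamma release assay (IGRA), and conversion brings no significant increase. The three cytokines are scarce or absent beforehand, and each climbs significantly.

1. **Gate CD4 cells positive for IFN-γ, TNF or IL-2 as one population.** This choice matters most, because these markers change with conversion.
2. **Score the peptide well.** Most pupils respond to lysate while IGRA-negative, and its antigens overlap with those of BCG and environmental mycobacteria.
3. **Enter positive and total counts from the peptide and medium wells into MIMOSA.** This Bayesian mixture model allows for counting noise, which subtraction ignores. Require a false discovery rate of 0.01 or less.
4. **Also require at least three times the medium frequency.** A background of 0.02% demands 0.06% or more with peptide. This excludes small relative increases that reach significance.
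5. **Read negative visits alongside the IGRA.** The rule overlooks roughly one in three new converters and one in ten persistently positive people, so the first positive call can come after conversion.
6. **Keep CD154-only responses in their own column, as being of unconfirmed specificity.** They might reflect background or real specific cells that make little cytokine.
7. **Test CD154 on local IGRA-negative and IGRA-positive reference donors.** Its performance varies from lab to lab. Score it and the cytokines by plain subtraction and by steps 3 and 4, and accept CD154 only with a protocol and scoring method that separate the groups.

Unless that validation is on file, record the first visit that passes both cytokine criteria.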